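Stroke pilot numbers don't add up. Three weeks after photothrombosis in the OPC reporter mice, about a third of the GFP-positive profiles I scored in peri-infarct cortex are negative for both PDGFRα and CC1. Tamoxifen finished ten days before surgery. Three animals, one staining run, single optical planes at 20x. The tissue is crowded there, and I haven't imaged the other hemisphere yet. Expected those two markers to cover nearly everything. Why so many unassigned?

My best bet is that scoring single 20x planes in crowded tissue is inflating the number, with some real double negatives underneath. In order, I'd consider these:

- Some profiles are processes or cell edges whose markers lie outside the plane. Count only GFP somata containing a DAPI nucleus.
- Some cells have lost PDGFRα but aren't yet clearly CC1-positive, as happens during differentiation after injury. These should be Sox10-positive, and many will express BCAS1.
- Some belong to another lineage. Pdgfra and NG2 drivers also label perivascular cells that expand in the scar, regardless of tamoxifen washout. Check PDGFRβ first, then Iba1 for engulfed GFP and Sox9 for astrocytes.
- The staining run was weak or penetrated poorly. If negatives cluster at mid-depth, repeat with 0.3% Triton and 48 hours in primary.

Start by reimaging your existing slides on both sides at 40x or 63x, with 1 µm steps or finer, and rescoring about 100 cells per side per animal. If the gap disappears, it was scoring. If it persists on both sides, suspect staining. If it remains only near the infarct, stain neighboring sections for GFP, Sox10 and PDGFRβ to separate intermediates from scar cells. Report any remainder as its own category.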